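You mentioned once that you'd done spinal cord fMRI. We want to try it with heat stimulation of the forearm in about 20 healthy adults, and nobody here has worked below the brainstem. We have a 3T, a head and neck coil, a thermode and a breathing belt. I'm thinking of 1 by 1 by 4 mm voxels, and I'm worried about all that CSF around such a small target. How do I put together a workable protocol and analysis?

I'm an AI, so I haven't run these scans myself, but your equipment and 1 by 1 by 4 mm voxels suit a standard protocol. Add a finger pulse sensor, because much of the CSF noise is cardiac.

Stimulate the thumb side of the forearm (C6) and center 12 to 16 axial slices on the C5 vertebra, perpendicular to the cord, since cord segments lie above their namesake vertebrae. Use reduced field of view gradient-echo EPI, with TE near 30 ms and TR around 2 seconds, or saturation bands if that's unavailable. Shim tightly around the cord, with slice-specific z-shimming if possible. Add a 0.8 mm T2 anatomical, pad the neck straight, and ask people to minimize swallowing.

Calibrate heat to about 6 out of 10 pain, often 46 to 48 °C, within your thermode's duration limits. Try four runs of ten 10 to 15 second stimuli with jittered 20 to 30 second rests, moving the thermode slightly between runs. Rehearse beforehand, since flinching and breath-holding track the stimulus.

Use Spinal Cord Toolbox for slice-wise motion correction, segmentation and registration to the PAM50 template, checking each mask by eye. Fit the GLM with cardiac and respiratory regressors from FSL's PNM, a slice-wise CSF signal, motion parameters and outlier volumes. Avoid ordinary isotropic smoothing, which pulls CSF into the cord. Leave the data unsmoothed for regional averages, and for maps smooth only inside the cord mask, about 2 mm in plane and 6 mm along it.

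With 20 people, make the ipsilateral dorsal horn around C6 your primary test, with permutation-corrected maps secondary. Effects are usually below one percent, so individual maps will be patchy.

Pilot two or three people, aiming for cord temporal SNR around 15 or better, and include fist clenching as a positive control. If that shows nothing, revisit the shim and try 1.25 mm in plane with 5 mm slices.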